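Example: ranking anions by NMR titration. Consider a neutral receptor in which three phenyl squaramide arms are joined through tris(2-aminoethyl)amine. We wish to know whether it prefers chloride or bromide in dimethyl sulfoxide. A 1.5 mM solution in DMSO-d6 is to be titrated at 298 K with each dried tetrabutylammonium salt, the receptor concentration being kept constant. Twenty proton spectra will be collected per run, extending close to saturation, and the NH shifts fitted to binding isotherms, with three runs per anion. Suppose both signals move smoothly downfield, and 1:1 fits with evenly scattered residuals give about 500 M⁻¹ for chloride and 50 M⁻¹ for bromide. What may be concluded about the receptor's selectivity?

Fitting NMR shifts to an isotherm works for a dissolved, essentially monomeric host that exchanges quickly with its guest and binds weakly enough to give a curved response. Your system fits that description well. The smoothly moving signals indicate fast exchange, and the dissociation constants, about 2 mM for chloride and 20 mM for bromide, are both measurable with 1.5 mM receptor. Approaching saturation also lets you determine each limiting shift separately from its binding constant.

The monomer assumption deserves a thought, because squaramides have good donors and acceptors and can hydrogen-bond to each other. DMSO, however, is a strong acceptor present at about 14 M, against 9 mM of receptor NH groups. An illustrative dimerisation constant of 10 M⁻¹ would tie up only about 3% of the receptor, and you would need roughly 700 M⁻¹ to tie up half. That is unlikely here. Holding the receptor concentration constant removes dilution shifts, and any remaining self-association would compete with both anions, largely preserving their ratio. The even residuals also give no hint of an extra equilibrium.

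The other consideration is that bromide needs roughly 0.2 M salt to reach 90% saturation, where ion pairing and activity effects are no longer negligible. These could shift its apparent constant by some tens of percent, but much of the curve is defined at lower concentrations, and erasing the preference would take a tenfold error.

You can conclude that the receptor prefers chloride to bromide by about tenfold in DMSO-d6 at 298 K, a binding free energy difference of about 5.7 kJ/mol. The data are consistent with 1:1 complexes held by NH hydrogen bonds. This order is what you would expect from chloride's higher charge density, so it needn't imply a specially matched cavity, and the factor applies to this solvent.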